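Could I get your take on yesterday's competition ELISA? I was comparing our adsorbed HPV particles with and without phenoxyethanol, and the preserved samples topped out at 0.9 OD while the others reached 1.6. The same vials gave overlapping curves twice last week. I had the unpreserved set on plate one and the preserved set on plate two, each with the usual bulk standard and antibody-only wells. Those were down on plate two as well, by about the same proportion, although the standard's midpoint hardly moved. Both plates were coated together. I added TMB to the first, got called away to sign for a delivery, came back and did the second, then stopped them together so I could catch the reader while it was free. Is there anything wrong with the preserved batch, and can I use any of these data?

Nothing here suggests a problem with the preserved batch. Plate two got its TMB later but was stopped at the same time, so it simply developed for less time. Its standard and antibody-only wells fell by the same proportion without ever seeing the preserved sample, and the steady midpoint says the competition itself worked normally. Last week's overlapping curves agree.

You can very likely use the data. Subtract each plate's blank, express every well as a percentage of that plate's antibody-only signal, and calculate potency against the standard on the same plate. A top OD of 0.9 is ample if the background is low and the duplicates agree. Check that the two normalized standards overlay and that the samples are parallel to them. If so, compare the relative potencies and record the timing difference, but don't compare raw ODs across plates.

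I'd only repeat it if those checks fail, if a difference remains after normalizing, or if this is a formal test with a specified development time or minimum OD.

Next time, put preserved and unpreserved samples together on each plate, so a plate effect can't look like a formulation effect. Give each plate its own timer and stop it on schedule. Stopped plates will generally hold for up to about 30 minutes while you wait for the reader.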